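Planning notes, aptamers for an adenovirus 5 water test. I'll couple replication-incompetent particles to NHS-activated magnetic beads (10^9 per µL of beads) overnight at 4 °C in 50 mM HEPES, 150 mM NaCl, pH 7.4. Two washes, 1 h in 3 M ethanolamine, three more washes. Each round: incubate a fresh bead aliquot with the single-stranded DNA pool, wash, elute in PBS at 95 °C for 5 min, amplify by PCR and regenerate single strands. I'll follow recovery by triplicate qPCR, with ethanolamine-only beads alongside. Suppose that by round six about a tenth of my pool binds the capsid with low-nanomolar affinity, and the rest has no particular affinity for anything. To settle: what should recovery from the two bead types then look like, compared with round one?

By round six, recovery from the virus beads should be clearly above round one, at roughly several percent of input and approaching 10% if capture is efficient. Recovery from the ethanolamine-only beads should remain low, near its starting value. In round one, the two bead types should look much alike, because true binders are too rare to add measurably to nonspecific carryover.

The size of the gap depends on washing. If background were 0.1% of input, for illustration, and half the binders were captured and retained, round six would give about 5% on virus beads against 0.1% on blanks. That is about fiftyfold, or five to six qPCR cycles.

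There should be enough target for this. Each capsid has 240 hexon trimers, so 10 µL of beads in a 100 µL incubation would supply roughly 4 pmol, or 40 nM, at full coupling. Even with only some of those accessible, low-nanomolar binders should be captured well as long as they do not outnumber the sites. The other nine tenths of the pool will contribute only background on either bead type.

Could the virus come off the beads and erase the difference? Most of it would have to be merely adsorbed, survive five washes and an hour in 3 M ethanolamine, and then detach during selection. That is unlikely. HEPES has no primary amine to compete with coupling, overnight reaction at pH 7.4 suits NHS chemistry, and each capsid offers many lysines for attachment at multiple points. Loose particles should mostly be gone before the DNA is added. Heating to 95 °C will disrupt the capsids, but binders have already been separated by then, and releasing them is the purpose of that step. Each round uses fresh beads, so the damage does not accumulate.

I'll keep the protocol as planned and plot percent recovery by round, expecting a rising virus curve over a flat blank.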